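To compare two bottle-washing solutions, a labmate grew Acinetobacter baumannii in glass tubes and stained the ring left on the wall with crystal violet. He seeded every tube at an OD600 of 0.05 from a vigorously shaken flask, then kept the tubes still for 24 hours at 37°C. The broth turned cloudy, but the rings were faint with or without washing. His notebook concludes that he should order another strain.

It is too early to blame the strain. He kept the assay tubes still, but the flask that seeded them matters too. At equal starting OD, A. baumannii from a shaken culture deposits much less biofilm on glass than it does from a static one. He should incubate the seed culture unshaken for about 24 hours at 37°C, mix it, and promptly dilute to 0.05. Tubes may show a different gain from coverslips, so he should compare untreated rings from three independent, same-age cultures of each kind before ordering anything.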